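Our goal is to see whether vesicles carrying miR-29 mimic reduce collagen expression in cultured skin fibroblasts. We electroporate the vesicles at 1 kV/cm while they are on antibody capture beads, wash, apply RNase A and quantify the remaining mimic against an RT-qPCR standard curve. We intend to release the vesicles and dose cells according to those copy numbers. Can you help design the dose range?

Your doses depend on those copies being inside vesicles, and many may be on the beads. Adsorbed mimic partly escapes both washing and RNase A, so you could administer far less encapsulated RNA than you calculate and wrongly dismiss miR-29.

Begin by remaking the preparation. Expose the captured vesicles to 25 µg/mL poly(A) carrier RNA in electroporation buffer for 5 minutes at room temperature, ahead of the mimic. This limits sticking, giving a cleaner preparation and measurement without itself raising uptake. Check that unpulsed beads now retain less mimic than unblocked ones.

Next, choose the field from equally blocked samples at 0, 1 and 3 kV/cm. The top setting may well beat your current one, although it calls for short pulses and a buffer-only arcing test. Look for reference-normalised cargo rising above the unpulsed level, and make sure that the excess disappears with detergent plus nuclease.

Only then consider doses. Experience with this approach is limited, and neither elution nor functional delivery has been tested. Measure nuclease-protected mimic again after release, base your dilutions on that value, and give control fibroblasts a matched unpulsed preparation.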